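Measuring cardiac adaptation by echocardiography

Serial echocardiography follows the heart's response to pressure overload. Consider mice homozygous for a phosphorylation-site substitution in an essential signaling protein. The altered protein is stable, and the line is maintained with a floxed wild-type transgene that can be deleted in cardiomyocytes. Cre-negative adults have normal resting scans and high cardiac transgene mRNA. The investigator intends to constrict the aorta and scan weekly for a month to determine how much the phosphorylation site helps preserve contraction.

Most investigators would first compare homozygotes with and without Cre. However, a normal resting scan says little about reserve. High mRNA may produce only a small pool of wild-type protein amid the mutant form, so both groups may fail under load, masking the site's importance.

The appropriate reference is the Cre-negative heterozygous carrier, which has an endogenous wild-type allele. Breed heterozygous and homozygous carriers with and without Cre, and regard rescued homozygotes as potentially hypomorphic.

Determine R, the ratio of total cardiac target protein to that in nontransgenic mice. The expression (R − 1)/R approximates the wild-type proportion in homozygotes, provided that mutant protein is unchanged. A value below one half is a warning, although no protective threshold is established.

Because evidence from one transgene cannot predict another, pilot all four genotypes for the entire month, with close monitoring and humane endpoints. Collect tissue before the most vulnerable group decompensates, or pilot a milder constriction. Rescued homozygotes become valid controls only when load-induced signaling, injury and survival equal those of heterozygotes.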